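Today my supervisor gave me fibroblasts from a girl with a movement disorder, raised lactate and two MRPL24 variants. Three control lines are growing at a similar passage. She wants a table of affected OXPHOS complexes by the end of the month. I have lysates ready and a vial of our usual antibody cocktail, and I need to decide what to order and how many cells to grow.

The usual first move would be to run the cocktail and fill in one row per band. But my complex IV row would then rest on MT-CO2, which can look healthy in deficient cells even though the faulty ribosome makes it. If only NDUFB8 dropped, I could miss a combined defect.

So I will order an antibody to nuclear-encoded COX4 and expand all four lines for respiratory chain enzyme assays. COX4 goes on a duplicate membrane to avoid overlap with NDUFB8, with total protein as my loading reference.

I will enter "deficient" if complex IV activity is under our reference range, and "reduced abundance" if either marker is consistently under the control range. "Unaffected in fibroblasts" needs normal activity plus several normal subunits. If normal MT-CO2 is all I have by the deadline, I will enter "undetermined" and draw no conclusion against MRPL24 or about severity.

Little is known about how often this band misleads, and a low one would still be informative. Comparing both markers with activity will tell me what holds for her cells.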